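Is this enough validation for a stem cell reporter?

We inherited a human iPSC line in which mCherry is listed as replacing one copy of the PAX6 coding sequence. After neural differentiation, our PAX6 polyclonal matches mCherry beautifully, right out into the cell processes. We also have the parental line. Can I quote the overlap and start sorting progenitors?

Not yet, because PAX6 belongs in the nucleus. Those stained processes suggest that mCherry may carry a leftover piece of PAX6 that your antibody recognizes. You would then be comparing the reporter with itself.

Stain differentiated parental cells to see the normal localization. Then sequence across the knock-in junction, translate it, and look for residues shared with the immunogen. Test any fusion by staining PAX6-negative cells transfected with it. If they light up, drop the overlap figure and use in situ probes against PAX6 RNA absent from the reporter transcript.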